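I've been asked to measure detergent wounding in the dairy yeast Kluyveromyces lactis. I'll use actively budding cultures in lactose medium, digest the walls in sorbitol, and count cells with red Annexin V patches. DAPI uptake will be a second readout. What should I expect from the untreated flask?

My instinct says zero, but that carries a classification rule beyond where it was established, and under new conditions other things can satisfy it. Reporter brightness separates neutrophils from monocytes in healthy LysM-EGFP mice, yet confuses them in a Listeria-infected spleen.

Here the confusion could be with old division sites. Untreated baker's yeast exposes phosphatidylserine at bud scars. If this species does too, my blank might reach tens of percent, and I'd be calling healthy mothers injured.

I'll add Calcofluor white and see whether untreated patches sit on chitin rings. I'll count only patches outside rings, retaining those on chitin spots, which mark wounds in baker's yeast. DAPI may err low, since calcium-dependent repair appears to shut wounds quickly, so I'll test undigested cells from both flasks with and without 20 mM EGTA.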